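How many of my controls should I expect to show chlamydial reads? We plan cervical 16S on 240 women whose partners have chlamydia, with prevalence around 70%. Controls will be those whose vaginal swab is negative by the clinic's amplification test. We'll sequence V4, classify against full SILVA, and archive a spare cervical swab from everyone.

Best answer: People usually worry that a vaginal database won't recognise Chlamydia, but SILVA includes it.

The thing to notice is that your controls are whoever remains after one test of a mostly infected population. That remainder is small, so a few misses weigh heavily in it. Detection limits offer no guarantee, since misses probably arise from what a particular swab picks up at a particular site.

With near-perfect specificity, the infected share of negatives is p(1−Se)/[p(1−Se)+(1−p)]. For prevalence p of 0.7 and sensitivity Se of 0.95, that is about 10%, or eight of your roughly eighty controls. Sequencing won't catch them all, so expect a handful with reads. Calling those cross-talk would leave infected women in your comparison group.

Expect most of that handful to be missed infections, though the supporting evidence is thin. Extract their spare swabs separately and run replicate C. trachomatis qPCR, including blanks and women negative by both methods to check background. Reclassify those who confirm, and save the clinic's labels for a sensitivity analysis.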